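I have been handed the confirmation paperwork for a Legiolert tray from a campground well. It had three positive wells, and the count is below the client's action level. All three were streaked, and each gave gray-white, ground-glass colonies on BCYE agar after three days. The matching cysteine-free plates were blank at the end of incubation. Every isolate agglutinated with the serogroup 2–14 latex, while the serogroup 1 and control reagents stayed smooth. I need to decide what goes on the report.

My first question is whether these tests could be making me discard a real positive. That happens when an environmental L. pneumophila strain has typical colonies but grows slowly and thinly without cysteine and reacts with neither latex reagent. Both tests then reject the same genuine isolate. I would hold such a culture as presumptive and settle it by mip qPCR or MALDI-MS.

Here, though, the cysteine-free plates stayed blank. These isolates need cysteine, as Legionella ordinarily does, and they also react with the 2–14 reagent. Nothing is being rejected, so there is no missed positive to recover. Latex alone can mislead, but its result is supported by the growth requirement, the colony appearance and a smooth control in all three cases. The count is also below the action level, above which I would want both species-level methods to agree.

I will follow our usual procedure. I will report L. pneumophila, serogroup 2–14, with the most probable number for the three wells, and file the plate and latex readings.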